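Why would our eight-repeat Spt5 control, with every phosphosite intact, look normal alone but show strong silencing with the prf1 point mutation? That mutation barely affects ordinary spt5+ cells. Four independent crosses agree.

Most likely, eight repeats is itself a weak allele, so this strain is a double mutant. Fission yeast Spt5 normally has 18, and Prf1 binds the phosphorylated repeats. Either a shorter array or weakened Prf1 may be tolerable, while both together permit silencing. The mechanism is unsettled, and length may matter independently of phospho-binding. Four crosses make a random suppressor unlikely, though a linked change or cassette effect remains possible.

1. Cross the prf1 mutation to full-length spt5 in the identical cassette. If silencing disappears, length is responsible. If it persists, check the tag, UTR and Spt5 level, and rebuild at the native locus.
2. Confirm silencing by reporter RT-qPCR and H3K9me2 ChIP.
3. Compare Prf1 ChIP, normalized to Pol II, across the four genotypes. A further drop in the double suggests weaker recruitment, while none suggests altered activity or another factor.

Use full-length constructs for your phosphosite comparisons, with all 18 repeats substituted. The eight-repeat versions confound length with phosphorylation, and can make mutations in one pathway synergize as though they were in two.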